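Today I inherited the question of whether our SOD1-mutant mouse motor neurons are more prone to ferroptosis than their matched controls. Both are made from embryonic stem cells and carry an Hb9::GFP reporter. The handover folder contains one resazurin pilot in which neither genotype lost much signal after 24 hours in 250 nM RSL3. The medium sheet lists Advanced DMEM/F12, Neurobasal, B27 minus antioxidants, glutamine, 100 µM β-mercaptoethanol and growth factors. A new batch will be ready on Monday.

An RSL3 survival reading reflects the medium as well as the neuron. β-Mercaptoethanol (BME) can keep sensitive cells alive under this drug, whichever B27 is used. I would be tempted to dismiss it because it supplies cysteine and RSL3 hits GPX4 further downstream, but that position does not guarantee escape from a thiol's protection. The pilot could be concealing a real genotype difference.

My priority is therefore to get BME out of the exposure. I will go through the bottles for other thiols and antioxidants, then make BME-free medium for both the wells and the dilution series. I need a proper exchange, as adding 2× drug onto old medium would leave 50 µM behind.

For each genotype, I will split Monday's batch into plus-BME and minus-BME arms, identical in density and everything else. Findings vary between labs and the supporting data are thin, so I need to see the effect here. I also need to see that vehicle-treated neurons stay healthy without BME.

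Every arm gets 24 hours of RSL3, halving from 2 µM until I pass below 1 nM, with its own vehicle wells and cell-free blanks. I will compute viability as 100 × (treated − blank) / (vehicle − blank), and protection as EC50 with BME over EC50 without. A protected curve that stays above 50% gives me only a lower bound. The genotype comparison and later working doses will come from the minus-BME curves.

To call the death ferroptosis, I want rescue by 1 µM liproxstatin-1 and oxidation of BODIPY-C11. Our GFP overlaps with that dye, so I must request reporter-free cells.

Should BME prove indispensable, my fallback is a GPX4 knockout kept in ferrostatin-1 and then taken off it. If anyone suggests erastin instead, I will check Slc7a11 expression before believing a negative result.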